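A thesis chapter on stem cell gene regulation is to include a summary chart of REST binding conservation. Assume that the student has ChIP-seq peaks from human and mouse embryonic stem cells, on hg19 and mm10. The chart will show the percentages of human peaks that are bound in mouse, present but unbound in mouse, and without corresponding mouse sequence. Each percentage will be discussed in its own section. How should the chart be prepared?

The usual approach fills the last category with liftOver failures, which treats one tool's misses as missing sequence. For these peaks, permissive liftOver and Ensembl EPO release 73 each leave roughly 30% unplaced. They miss partly different peaks, and only about 15% fail both, so the choice changes that slice of the chart about twofold.

Run liftOver with minMatch at 0.1. Look up every peak in the EPO multispecies alignment as well, accepting at least one base paired with a mouse base. Assign a peak to the last category only when neither source places it. Divide the rest according to whether the mapped region overlaps a mouse peak by at least one base.

How often the additional placements are right remains unknown. Examine a few hundred liftOver failures alongside some successes, with a 10% alignment requirement for both sources, and raise the cutoff if locations disagree or gene order is broken. When many failures map between the expected genes and shared placements coincide, draw the chart from the combined mapping.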